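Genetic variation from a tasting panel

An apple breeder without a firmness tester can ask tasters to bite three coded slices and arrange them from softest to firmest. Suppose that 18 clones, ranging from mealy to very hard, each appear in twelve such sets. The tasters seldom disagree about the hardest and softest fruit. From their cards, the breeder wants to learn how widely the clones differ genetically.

The natural analysis estimates clone means with a Thurstonian ranking model, then estimates their variance by REML, weighting each by its inverse quasi-variance. However, clones that almost always win or lose have enormous variances and barely count. With both tails muted, the genetic standard deviation tends to be understated, particularly at around twice the residual standard deviation or more. Allow about 30 sets per clone below that ratio, and possibly over 100 above it. Check these approximate guides by simulating your panel. With twelve sets and such consistent verdicts, report the order alone.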